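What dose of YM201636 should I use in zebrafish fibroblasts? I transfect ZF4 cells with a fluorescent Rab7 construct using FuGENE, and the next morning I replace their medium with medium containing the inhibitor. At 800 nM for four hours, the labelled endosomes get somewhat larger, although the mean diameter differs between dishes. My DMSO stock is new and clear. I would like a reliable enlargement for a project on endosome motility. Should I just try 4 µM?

Endosome swelling reflects the dissolved dose, and YM201636 can readily come out of solution when it meets transfection reagent. Replacing the medium once leaves residue in the dish, where a clear stock offers no protection. Some swelling can still occur after part of the drug is lost, so fix delivery before increasing the concentration.

Aspirate, then wash at least three times with drug-free complete medium at your culture temperature. Use about 2 mL per 35 mm dish each time, rock gently and keep the cells wet. Do this despite the overnight wait, and treat vehicle and untransfected dishes the same way. Then add inhibitor prepared in medium that has never touched FuGENE.

Look for new particles after dosing and before imaging, using transfected DMSO dishes as the reference. Also give the same drug medium to mock-transfected and untransfected cells. Particles, or weaker vacuolation in the mock, call for additional washes.

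The warning comes from bench observation, and neither the loss nor the range of reagents involved is established. Once those checks pass, titrate dose and time in washed ZF4 cells.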